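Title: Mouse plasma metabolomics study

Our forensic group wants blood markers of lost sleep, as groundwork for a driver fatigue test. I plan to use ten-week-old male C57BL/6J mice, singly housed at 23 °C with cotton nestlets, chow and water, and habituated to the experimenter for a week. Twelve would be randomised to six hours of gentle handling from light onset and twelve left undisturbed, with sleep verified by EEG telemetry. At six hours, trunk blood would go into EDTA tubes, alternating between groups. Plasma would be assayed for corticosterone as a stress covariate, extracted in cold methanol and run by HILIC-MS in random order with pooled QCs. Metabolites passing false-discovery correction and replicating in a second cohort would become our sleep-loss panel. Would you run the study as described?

A HILIC run on plasma reports small polar molecules, including amino acids, sugars, acylcarnitines and compounds absorbed directly from chow. Many of these respond strongly to the time since the last meal. During the first six hours of light, your undisturbed mice will mostly sleep and eat little, while mice kept awake beside a full hopper can keep eating. You may therefore be comparing recently fed animals with partly fasted ones.

If lost sleep itself changed nothing in plasma, that difference could still give you a convincing panel. It would pass false-discovery correction and replicate, because the second cohort would behave in the same way. EEG would confirm wakefulness without separating it from eating, and corticosterone is no measure of food intake. For a driver test, this matters greatly, since the marker might simply identify someone who had stopped for a snack.

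Other concerns seem less serious. Handling stress is reduced by habituation and partly tracked by corticosterone, although one terminal value cannot capture all six hours. Singly housed mice at 23 °C are below thermoneutrality, but both groups have nestlets and share the same room temperature. Alternating collection balances clock time, while random injection order and pooled QCs address drift. EDTA can suppress some ions, but should do so similarly in both groups. Extra movement accompanies this kind of wakefulness and remains a limit on interpretation, though gentle handling keeps it modest.

I would not run it quite as described, because I am fairly confident that feeding poses a substantial risk of false markers, although I cannot say how many. Make two changes. First, remove food from both groups at light onset, including fragments in the bedding, and leave water available. Second, because awake mice will burn through their reserves faster, add rested and sleep-deprived groups with food to the replication cohort. Keep only metabolites that track sleep loss under both feeding conditions and move little with feeding alone.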